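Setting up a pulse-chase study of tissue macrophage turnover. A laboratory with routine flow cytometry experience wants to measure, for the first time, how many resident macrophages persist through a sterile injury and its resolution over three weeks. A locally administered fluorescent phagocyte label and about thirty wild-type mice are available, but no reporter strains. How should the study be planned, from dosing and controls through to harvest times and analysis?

Label once, injure a week later, and compare labeled macrophage numbers with time-matched shams. Use four mice, including one undyed, to check that most residents label without neutrophil influx. For peritoneum, try 0.5 ml of 0.5 µM PKH26-PCL. Intranasal dye can label cells in both alveolar and interstitial gates, so measure each baseline.

Allocate four to baseline, four injured mice each to days 3, 10 and 21, and three shams to each time. Keep one injured, undyed control for autofluorescence.

Use counting beads and report absolute numbers of dye-bright cells with resident markers, such as Tim4 in peritoneum or high Siglec-F in lung. Analyze dim cells separately, since division dilutes dye and recruits acquire it from dying residents. Labeled neutrophils warn of secondary uptake, but negative ones don't exclude it. Dendritic cells may turn transiently positive, at least in allergic lung, so gate them separately at every harvest, especially during peak turnover.

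These groups detect only large changes, so drop day 10 if final persistence matters most.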